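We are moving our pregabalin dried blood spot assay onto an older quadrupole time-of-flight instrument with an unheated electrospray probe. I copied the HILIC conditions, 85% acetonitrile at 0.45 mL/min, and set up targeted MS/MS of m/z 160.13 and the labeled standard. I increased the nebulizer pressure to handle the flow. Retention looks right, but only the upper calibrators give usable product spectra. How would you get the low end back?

Start with the quadrupole passing all ions, and inject a high calibrator on the column. Extract m/z 160.13 and 201.16. The second is [M+ACN+H]⁺, which your isolation window currently discards. An unheated spray rich in acetonitrile can put almost all of an amine into that form, especially with strong nebulization and fast flow. Extra pressure may therefore have produced more ions overall and fewer of those you select.

Tabulate both intensities at three nebulizer pressures and at 0.1, 0.2 and 0.45 mL/min. Then increase drying. Declustering may leave the adduct dominant, and adding enough water to weaken it can ruin HILIC retention.

If 201.16 persists as the main ion, isolate it and quantify a fragment of pregabalin itself, which is more selective than simple solvent loss. Target the labeled standard's adduct too, hold the source conditions constant and calibrate on area ratios.

This behavior is poorly documented across source designs and compounds. Compare both precursors in spiked spots for matrix effects, accuracy and precision. If 160.13 wins, keep it and reduce both flows.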